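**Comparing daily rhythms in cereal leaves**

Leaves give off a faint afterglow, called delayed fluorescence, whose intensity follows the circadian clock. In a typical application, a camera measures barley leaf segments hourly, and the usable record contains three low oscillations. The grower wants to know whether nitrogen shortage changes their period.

Estimate period five ways before naming a direction. Over one window of each detrended record, fit a damped cosine and find the mean spacing of peaks, troughs, upward mean-crossings, and downward mean-crossings. Test the nitrogen effect on each separately, with Bonferroni correction. Weak waves can change shape between cycles, so one estimator may indicate significant shortening while another indicates significant lengthening. Report that outcome as unresolved, without averaging it away. Where signs agree, give the direction and range. Evidence for such reversals is limited, and longer records provide a check.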